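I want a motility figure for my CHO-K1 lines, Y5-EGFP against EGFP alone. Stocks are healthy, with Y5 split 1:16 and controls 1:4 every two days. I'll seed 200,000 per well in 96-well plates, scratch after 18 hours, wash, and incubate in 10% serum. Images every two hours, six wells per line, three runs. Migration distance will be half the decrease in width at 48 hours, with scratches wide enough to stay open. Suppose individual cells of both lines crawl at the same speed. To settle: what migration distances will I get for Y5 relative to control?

I start with the serum, because besides keeping the cells healthy, it keeps them dividing. The split ratios imply that Y5 doubles about every 12 hours and the control about every 24. Over 48 hours, that allows up to sixteenfold expansion against fourfold. Crowding will reduce both, but cells at the scratch edge have room to divide, and their daughters fill the gap. That difference is large enough to move the edge even with identical crawling speeds.

Next I consider the well and its medium. Seeding 200,000 cells on about 0.32 cm² is well beyond confluence, so nutrients may run low and sheets may lift during washing. This could blunt Y5's advantage, but I would not expect it to erase it, since fresh medium and free space arrive together at scratching.

I therefore expect a larger apparent migration distance for Y5, increasingly so at later times, although the ratio cannot be calculated from the splits. It would reflect proliferation and make a misleading motility figure. I would seed just to confluence, block division with a mitomycin C dose checked in both lines, and measure over the first 8 to 12 hours, or track individual cells. The distances should then be about equal.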